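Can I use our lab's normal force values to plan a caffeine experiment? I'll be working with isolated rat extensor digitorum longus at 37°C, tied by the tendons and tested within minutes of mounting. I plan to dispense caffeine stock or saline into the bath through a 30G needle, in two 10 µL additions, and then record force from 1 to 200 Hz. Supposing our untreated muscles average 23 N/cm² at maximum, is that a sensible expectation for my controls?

Your needle empties into the bath and never enters the muscle, so yes, 23 N/cm² is the right planning value.

The time to lower that expectation is when you inject the tissue itself. Running a 30G needle lengthwise through isolated rat EDL twice cuts maximal specific force by roughly 30% within minutes, even if nothing is delivered. People doing that need a reduced baseline and both untreated and needle-only groups alongside their vehicle. Your muscles will be neither pierced nor held for an injection, so they incur none of that cost. Discounting your benchmark could actually lead you to accept a badly dissected muscle as normal.

Set optimal length as you always do, add equal volumes of caffeine stock or saline, and keep the exposure times the same. Record your full frequency series, convert force to specific force, and compare caffeine with the saline bath controls. Go ahead with your normal benchmark and your usual acceptance criteria.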